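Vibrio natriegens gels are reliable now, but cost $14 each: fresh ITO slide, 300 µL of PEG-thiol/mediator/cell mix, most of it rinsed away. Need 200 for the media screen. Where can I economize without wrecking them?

Start by shrinking the volume, since that leaves your chemistry alone. A silicone gasket well 6 mm across holds about 50 µL at nearly 2 mm deep, cutting mix use sixfold. Keep the counter and reference electrodes immersed and match your current charge per area. Prepare small batches, because thiols oxidize and V. natriegens changes quickly while waiting.

Next, cut each slide into four to six pieces. Together, these changes could bring you to roughly $3 a gel. Reusing ITO is the fallback if glass still dominates the cost, but cleaning can alter adhesion. Avoid diluting the PEG or recycling used mix, as both change gelation. Keep the mediator concentration too: using less and running longer to match the charge can leave very little gel, probably because the cells compete for oxidized mediator.

Before making all 200, compare six small gels with six standard ones for thickness, attachment and growth, then randomize media across deposition batches.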